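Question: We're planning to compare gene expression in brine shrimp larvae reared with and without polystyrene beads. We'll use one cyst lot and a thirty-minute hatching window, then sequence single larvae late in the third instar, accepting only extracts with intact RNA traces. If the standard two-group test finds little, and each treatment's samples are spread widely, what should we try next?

Best answer: Degradation is the usual guess, but your RNA screen covers that. Consider instead the gap between synchronizing and sampling. Individuals that start together drift apart, and the drift matters most as they approach an abrupt change. Your larvae may be at different distances from their next molt, burying the bead response in variance. If exposed larvae are slower, premolt genes will also read falsely low.

This happens among Daphnia, where closely timed broods in one instar can form molt sub-stages that outweigh predator cue and are spread unevenly over treatments. It is only a lead for brine shrimp, so test it.

Check in a short time course that the counterparts of Daphnia's premolt markers, kkv and nvd1, rise before shedding. If phase explains your scatter, their counts should track its main axis. In that case, sort larvae into sub-stages, retain those with replicates of both treatments, and repeat the comparison within each, including a two-marker phase score in the model.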